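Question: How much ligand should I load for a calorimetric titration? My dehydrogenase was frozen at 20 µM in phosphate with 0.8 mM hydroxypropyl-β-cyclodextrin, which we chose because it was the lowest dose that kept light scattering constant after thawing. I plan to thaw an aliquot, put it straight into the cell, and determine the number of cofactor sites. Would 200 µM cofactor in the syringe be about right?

Best answer: Your 20 µM was measured before freezing, and only a constant scattering signal suggests it still applies. Cyclodextrin can halt the growth of aggregates that have already formed, giving that signal with little protein in solution. Submillimolar doses do benefit some proteins, so your recovery could be high or tiny. If half has precipitated, your fitted site number could be about half the true one.

First spin a thawed aliquot, ideally in an ultracentrifuge. Divide the supernatant's protein absorbance, A, by that of never-frozen stock, A₀. Your loss is 1 − A/A₀, and your soluble concentration is 20 µM × A/A₀. Load the supernatant, enter that concentration in the fit, and start with cofactor at roughly ten times the expected site concentration.

If the loss is substantial, use fresh enzyme or reformulate. Try cyclodextrin, sorbitol and trehalose up to tens or hundreds of millimolar, choosing by zero loss, and match the syringe buffer. Also check the survivors by sedimentation velocity and an activity assay, because soluble enzyme can be wrongly assembled or inactive.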